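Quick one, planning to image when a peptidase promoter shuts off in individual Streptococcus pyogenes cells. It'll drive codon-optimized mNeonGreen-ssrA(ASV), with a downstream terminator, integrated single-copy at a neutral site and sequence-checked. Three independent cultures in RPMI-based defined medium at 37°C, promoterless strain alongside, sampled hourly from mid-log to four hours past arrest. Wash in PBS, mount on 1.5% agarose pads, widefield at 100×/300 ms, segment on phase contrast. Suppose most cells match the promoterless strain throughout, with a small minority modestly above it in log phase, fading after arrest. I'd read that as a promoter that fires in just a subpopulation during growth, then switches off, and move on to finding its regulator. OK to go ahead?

Your reading depends on a dark cell having an inactive promoter, so it helps to follow the reporter from synthesis to imaging. A verified single-copy insertion makes plasmid loss and copy-number variation unlikely, and the promoterless strain accounts for autofluorescence. Neither shows that an expressing cell would be visible.

Each mNeonGreen molecule needs oxygen and time to mature, while the ssrA tag exposes it to proteolysis from the moment it is made. If your cultures are static, as is usual for S. pyogenes, limited oxygen could slow maturation enough that much of the protein is destroyed before it fluoresces. The cells then spend minutes in PBS and on the pad, where synthesis falls but degradation may continue. With only one gene copy, a promoter active in every cell could leave most of them at background, with just the upper tail visible. A small minority that is only modestly brighter is exactly what that would look like.

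The fading is also ambiguous. After arrest, reduced translation with continuing proteolysis could push that tail below detection without any specific regulation. Lactic acid might dim the fluorophore too, although washing into neutral PBS should largely reverse that. Bleaching during a single 300 ms exposure is a minor concern.

I would hold off on the regulator search, because I think there is a substantial risk that the apparent subpopulation reflects your detection limit. First, run the same tagged reporter from a modest constitutive promoter at the same site, with identical sampling and handling, to see whether it also looks patchy or fades. Second, image your promoter driving untagged mNeonGreen, allowing time in air for maturation. If most of those cells become positive, activity is probably widespread or transient in all cells. A distinct minority that persists, alongside a uniformly visible control, would make your reading much more convincing.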